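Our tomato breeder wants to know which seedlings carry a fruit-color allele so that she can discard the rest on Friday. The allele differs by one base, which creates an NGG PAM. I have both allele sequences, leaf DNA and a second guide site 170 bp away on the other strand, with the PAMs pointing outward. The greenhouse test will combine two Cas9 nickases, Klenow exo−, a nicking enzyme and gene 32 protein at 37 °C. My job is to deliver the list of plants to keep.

A blank tube will send a plant to the compost, so I need to know that carriers can amplify exponentially. The variant is well placed at a required PAM base, which leaves the primers as my main concern.

Matching each flap and accepting a good overall Tm could make every seedling look negative. Bound Cas9 seems to stop the approaching polymerase, so the first copy lacks the far flap sequence. The returning primer can hold on only through its 3′ overhang, and gene 32 protein makes that harder.

After the nicking-site tail and 16 flap-binding bases, I will therefore extend each primer inward until the extension, scored separately, has a nearest-neighbor Tm above 50 °C. I expect to need 15–25 bases. Tuning the flap segment would gain me little.

That threshold is a rule of thumb, so I will first test known carrier and noncarrier plants, plus a tube without Cas9, using an internal probe. I will write the list only after those behave correctly, and confirm that negative seedlings yielded amplifiable DNA.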